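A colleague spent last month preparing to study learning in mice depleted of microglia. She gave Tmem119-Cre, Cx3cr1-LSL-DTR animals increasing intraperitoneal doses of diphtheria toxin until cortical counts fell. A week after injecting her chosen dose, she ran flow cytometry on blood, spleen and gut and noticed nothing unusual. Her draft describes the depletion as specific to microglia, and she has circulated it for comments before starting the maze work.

Choose the organs to check by screening both driver genes across the body. That adds lung, whose interstitial macrophages express both and are lost at roughly a tenth of the dose that reduces microglia. Blood, spleen and gut can look normal meanwhile, and the lung can refill within a week.

She should test 0, 50, 150 and 500 ng per mouse, include receptor-negative littermates, and collect brain and lung on days 1, 3 and 7, counting interstitial and alveolar macrophages separately. If no dose is selective for microglia, the maze study needs a low-dose group with confirmed lung depletion and intact microglia.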